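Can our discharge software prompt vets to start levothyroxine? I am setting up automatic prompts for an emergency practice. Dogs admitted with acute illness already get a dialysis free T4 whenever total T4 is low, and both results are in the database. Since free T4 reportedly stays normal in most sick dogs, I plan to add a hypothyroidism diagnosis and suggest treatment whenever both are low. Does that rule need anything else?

Make the prompt book a retest after recovery, two to four weeks after discharge. Illness can lower both hormones, so your rule could put euthyroid dogs on lifelong treatment. The reassuring statistic includes patients with normal total T4, who never reach your second test. Of the euthyroid dogs that do, anywhere from a few percent to over half could trigger your diagnosis. Evidence is scant, the variation remains unexplained, and assay conditions can make a large difference. Check your exposure by requesting your laboratory's figures specifically for sick euthyroid dogs with low total T4.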